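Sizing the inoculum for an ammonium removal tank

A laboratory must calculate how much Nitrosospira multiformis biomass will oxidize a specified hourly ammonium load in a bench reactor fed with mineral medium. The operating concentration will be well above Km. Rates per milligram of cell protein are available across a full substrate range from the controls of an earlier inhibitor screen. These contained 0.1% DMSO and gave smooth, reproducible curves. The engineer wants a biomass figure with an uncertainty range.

Required biomass equals the load divided by the specific rate, v = Vmax × S/(Km + S). The constants must come from solvent-free cells, because 0.1% DMSO can lower both by approximately 10% to a third without changing growth. N. multiformis appears more affected than Nitrosomonas europaea. Near saturation the answer depends mainly on Vmax, and a value one-third too low inflates the biomass estimate by about half. Evidence is limited and laboratories disagree, so measure the effect in your strain instead of applying a fixed correction.

1. Mark the existing constants as solvent-specific and probably low. Decide what error the design can tolerate, such as 10%.

2. Wash about four independent cultures and split each between solvent-free medium and 0.1% DMSO. Add 0.05% and 0.2% treatments if dose dependence matters.

3. Run complete substrate curves in parallel at the reactor's pH and temperature. Include the plateau, where the difference is greatest.

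4. Express S and Km on the same basis. To convert total ammonium to free ammonia, multiply by 1/(1 + 10^(pKa − pH)), taking pKa as about 9.25 at 25 °C or 9.15 at 28 °C.

5. Fit the curves individually and form each culture's DMSO-to-solvent-free ratio for Km and for Vmax. Do not rely on Vmax/Km, which can stay constant while both fall.

6. From the natural logs of the ratios, compute each 95% interval as exp(mean ± t × SD/√n), using t = 3.18 for four cultures. The screening data are reusable only if both intervals lie within tolerance, here 0.90 to 1.10. Lack of significance does not establish this.

7. Use each culture's solvent-free constants to calculate v at the operating concentration, and divide the load by it.

8. Report mean biomass and mean solvent-free constants with confidence intervals across cultures. These intervals express precision only, so list any measured solvent bias separately.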